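A stronger treatment can deliver less of what you want, because harmful effects grow along with useful ones. Adult lung organoids pushed toward a gas-exchanging fate by kinase inhibition plus withdrawal of growth signals display strong markers, but can become hard to separate into living cells. Nobody knows why. Keeping the growth signals gives more workable, though less mature, cultures.

In fly salivary glands, a heat-activated gene can start DNA replication in many nuclei together. A 37 °C pulse gives poorer synchrony than 35 °C, probably because recovery from the stronger shock is uneven. Both procedures improve when eased.

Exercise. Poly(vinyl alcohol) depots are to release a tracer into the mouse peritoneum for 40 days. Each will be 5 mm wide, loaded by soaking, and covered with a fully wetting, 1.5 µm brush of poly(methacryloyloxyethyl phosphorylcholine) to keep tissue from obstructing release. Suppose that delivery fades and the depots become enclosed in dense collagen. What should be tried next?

Solution. The protective treatment is already extensive, so failure may mean that it has overshot. Past an optimum, further effort adds mainly side effects. Brush growth matches the harsh medium or hotter pulse, wetting matches the impressive markers, and sustained delivery is the real goal. Adding more polymer would risk another batch of enclosed depots.

The analogies suggest easing off, but the amount is a particular fact about this coating. Micrometre brushes can cause far heavier fibrosis than bare gel, probably through roughness, whereas about ten repeat units give a smooth surface that can escape encapsulation. Make new depots with 500 mM monomer and 50 mM sacrificial initiator. Look for surface phosphorus and roughness no greater than the bare gel's, and accept a nearly unchanged contact angle. Then measure capsules and tracer release against uncoated depots, since improved delivery still needs demonstrating.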